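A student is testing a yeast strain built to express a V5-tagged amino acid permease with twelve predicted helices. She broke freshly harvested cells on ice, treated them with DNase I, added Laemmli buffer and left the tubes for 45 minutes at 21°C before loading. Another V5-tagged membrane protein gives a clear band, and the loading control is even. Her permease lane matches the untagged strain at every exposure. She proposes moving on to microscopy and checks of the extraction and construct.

The right next step follows from how a band arises. The cell must make the tagged protein, the buffer must extract it, and it must enter the gel, transfer and bind antibody. Roughly, signal is proportional to amount present × fraction extracted × fraction entering the gel × fraction transferred × detection efficiency. Any factor near zero gives an empty lane.

For very hydrophobic multipass proteins, warming in SDS can remove the band, probably because aggregates fail to enter the gel. This can happen even at 37°C, and because it depends on the protein, a successful neighbouring lane does not exclude it. A blank from a warmed sample therefore calls first for a fresh preparation at room temperature.

Her tubes, however, went from ice to 21°C and then onto the gel. There is no heating step to remove, so her proposal is right. The remaining factors give the steps.

1. Detection works in general, since the other V5 protein is visible. She can keep the antibody and substrate.
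2. Presence can be tested without a gel. She should perform anti-V5 immunofluorescence alongside untagged cells. Specific staining would point to a loss during sample preparation or blotting.
3. Extraction may be incomplete. She should confirm cell breakage under the microscope, try another detergent, and examine any material she previously spun out.
4. Transfer varies between proteins. She should stain the gel afterwards to look for generally poor transfer, then try less methanol or a little SDS in the transfer buffer.
5. The amount present depends on an intact, transcribed gene. She should sequence the promoter, coding region and tag junction, and test for the transcript by RT-PCR.

Meanwhile, she can record the permease as not detected under these conditions. The blot shows that the product of these factors is small, and the checks will help identify which one is responsible.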